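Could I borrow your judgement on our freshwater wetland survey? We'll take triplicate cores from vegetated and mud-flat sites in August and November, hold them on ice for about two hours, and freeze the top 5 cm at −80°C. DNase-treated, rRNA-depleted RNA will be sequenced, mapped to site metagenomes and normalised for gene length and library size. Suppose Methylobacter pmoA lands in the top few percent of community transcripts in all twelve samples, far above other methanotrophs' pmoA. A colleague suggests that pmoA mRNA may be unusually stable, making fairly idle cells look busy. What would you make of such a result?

Your colleague's mechanism is reasonable in principle, since transcript abundance reflects both synthesis and decay, and a message that lasts five times longer will be five times more abundant at the same transcription rate. But bacterial mRNA lifetimes are generally minutes to hours, although starvation and cold can extend them. For leftover message to explain your result, largely idle cells would have to maintain one of the community's more abundant transcripts in both habitats and in both months. The comparison with other methanotrophs is also telling, because they make the homologous message. Stability common to pmoA would cancel, so Methylobacter would need a large advantage of its own. A modest difference is plausible, but it is unlikely to explain a wide gap in all twelve samples.

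The two hours on ice could similarly enrich stable messages while others decay. Cooling slows both transcription and degradation, however, and I would expect some reshuffling of ranks, well short of what would lift a minor transcript near the top in every core.

The other thing to keep straight is that normalising for length and library size does not correct for population size. Many moderately active cells can yield as much RNA as a few very busy ones. That leaves Methylobacter's share of the transcription intact, and matters only if you want to claim higher expression per cell. Your metagenomes let you examine that through pmoA RNA-to-DNA ratios. Expression of its methanol dehydrogenase, carbon assimilation and ribosomal protein genes would also answer your colleague using data you will already have.

I would read the result as good evidence that Methylobacter is the dominant transcriptionally active pmoA-bearing methanotroph in these surface sediments, across both habitats and sampling dates, and probably a major contributor to methane oxidation. It does not give you an oxidation rate, but unusual mRNA stability is an unlikely explanation for the pattern.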